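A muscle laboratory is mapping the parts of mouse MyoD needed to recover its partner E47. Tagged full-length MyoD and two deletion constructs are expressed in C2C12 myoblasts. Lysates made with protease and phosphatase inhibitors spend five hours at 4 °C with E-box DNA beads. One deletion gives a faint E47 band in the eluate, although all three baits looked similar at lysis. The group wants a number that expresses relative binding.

An eluted band arises from partner held by whatever bait remains when the beads are washed. Away from saturation, specific signal is approximately k × B × s × P, where k describes recruitment on that DNA, B is initial bait, s is its surviving fraction, and P is available partner.

Dividing one lane by another gives relative k only if everything else cancels. Matching baits at lysis cancels B but leaves s. A deletion may expose a region that invites degradation, and neither chilling nor routine cocktails reliably stop the proteasome. When s approaches zero, arithmetic cannot recover the measurement.

To push s toward one, supplement all lysates, controls and binding buffers with fresh MG-132 at 20 µg/mL, retaining the other inhibitors. Support for this dose is limited to one Oct4 truncation, so let a pilot against DMSO decide whether MyoD needs it. Blot complete reactions, including beads, and calculate s = end signal/start signal for baits and partner.

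Next, remove P, which each construct may change: binding score = bound E47/input E47, minus that ratio without tagged bait. Compare scores at similar bait recovery on one E-box known to support the pair, since site configuration affects k.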